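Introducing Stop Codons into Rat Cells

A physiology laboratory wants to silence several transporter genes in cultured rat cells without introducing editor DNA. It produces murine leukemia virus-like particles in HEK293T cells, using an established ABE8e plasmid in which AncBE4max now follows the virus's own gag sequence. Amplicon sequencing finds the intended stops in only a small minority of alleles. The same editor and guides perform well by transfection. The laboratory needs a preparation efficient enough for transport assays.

Most people would first add more particles, and then suspect that rat cells repair the edited base too efficiently. Both responses skip the question of how much editor was packaged. Gag and its cargo form a single translation product, so native Gag codons can limit an otherwise well-expressed editor. The helper continues to make particles regardless, and extra underloaded particles may only saturate uptake. Earlier success with ABE8e says little, since a fast enzyme may need little cargo.

Begin by replacing the fusion's Gag DNA with a human-codon-optimized version encoding the same protein. Human codons are appropriate because translation happens in the producers, while the rat cells receive finished protein. Do not alter the editor, tag, protease cleavage site, export signals, localization signals or separate Gag-Pol helper.

Next, produce native and recoded particles in parallel. A starting mixture for one 75 cm² flask contains 1,125 ng fusion, 3,375 ng helper, 400 ng envelope and 4,400 ng guide plasmid.

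Assay each harvest by p30 ELISA and by Cas9 or tag ELISA. The editor-to-p30 ratio measures loading. Particle number is approximately 0.2 × p30 molecules / 1,800, on the assumptions that a fifth of p30 is particle-associated and each particle contains 1,800 copies. Titrate both preparations on the rat cells, then compare them at equal particle numbers, locus by locus.

A joint rise in loading and editing identifies a supply limit. Unchanged loading calls for checking fusion expression and titrating fusion against helper. Better loading with unchanged editing directs attention to guide loading, cargo release, uracil repair and the deaminase.

Recoding can roughly double packaged AncBE4max, while editing gains vary by site and only sometimes reach severalfold. Experience is confined to a little work in human and mouse cells, so the parallel comparison is needed to establish any benefit in rat cells. Always state the formulation alongside its efficiency.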